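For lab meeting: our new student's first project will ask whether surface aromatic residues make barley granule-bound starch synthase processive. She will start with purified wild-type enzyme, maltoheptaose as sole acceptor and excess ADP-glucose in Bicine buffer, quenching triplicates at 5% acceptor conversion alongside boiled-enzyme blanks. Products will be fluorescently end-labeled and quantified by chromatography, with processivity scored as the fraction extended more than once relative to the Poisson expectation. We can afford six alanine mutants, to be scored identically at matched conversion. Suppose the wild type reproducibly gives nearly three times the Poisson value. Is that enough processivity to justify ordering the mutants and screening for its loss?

At 5% conversion, a Poisson process has a mean of about 0.051 additions per acceptor, and about 2.5% of the extended chains carry more than one new glucose. Nearly three times that is roughly 7.5%. If the excess is all processivity, the enzyme continues after about one addition in twenty, giving approximately 1.05 additions per encounter. That is very weak, although good chromatography could resolve its loss.

End-labeling gives one fluorophore per chain, so longer products are not inherently overcounted. Boiled blanks reveal longer oligosaccharides contaminating the acceptor, and excess ADP-glucose rules out donor limitation. The extra maltononaose can therefore be taken as real.

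Its peak, however, records only that two additions occurred, whether or not the enzyme let go between them. The Poisson baseline assumes that released maltooctaose is exactly as good an acceptor as maltoheptaose. If its specificity constant is r times greater, a fully distributive enzyme gives approximately r times the Poisson value at low conversion. A threefold preference would explain the entire result, and a smaller one part of it. Such a preference is plausible for an enzyme that normally acts on long glucans, and nothing stated excludes it. Removing a surface aromatic residue could also alter that preference, so a mutant could appear to lose processivity that never existed, even at matched conversion.

The two explanations separate as conversion falls. Re-extension of released product vanishes toward zero conversion, whereas continuation within one encounter persists. At 1% conversion, acceptor preference predicts that about 1.5% of products will be multiply extended, while processivity predicts about 5.5%.

The threefold excess alone therefore does not justify the order, because there is a substantial risk that the screen would measure chain-length preference. The student should first run the wild type from about 1% to 5% conversion and extrapolate the multiply extended share of products to zero, ordering the mutants only if the intercept is clearly positive and large relative to replicate error.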